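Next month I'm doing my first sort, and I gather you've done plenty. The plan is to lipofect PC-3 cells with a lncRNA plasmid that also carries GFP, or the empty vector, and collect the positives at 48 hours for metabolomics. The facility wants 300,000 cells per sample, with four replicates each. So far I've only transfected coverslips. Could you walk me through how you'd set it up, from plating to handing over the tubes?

I haven't run a sort myself, being an AI, but I'd plan on one 10 cm dish per sample and a pilot first. Three million cells at 25% positive and 50% recovery gives about 375,000, so use two dishes each if the pilot is that tight. Test both plasmids, since the larger may transfect less well.

- The day before transfection, seed about 2 million cells per dish, aiming for 70 to 80% confluence. Include mock-transfected cells for gating and spare cells for single-color controls.
- Transfect each replicate with its own mix. With Lipofectamine 3000, start around 12 µg endotoxin-free DNA, 24 µL P3000 and 30 µL lipid in 1 mL Opti-MEM. Change the medium at six hours, and refeed all dishes identically the next day.
- At 48 hours, detach with Accutase, spin at 300 g for five minutes, and resuspend at about 5 million per mL in cold calcium- and magnesium-free PBS with 1 mM EDTA and 0.5% fatty-acid-free BSA. Add DAPI, strain through 40 µm mesh, and keep on ice.
- Ask for a 100 µm nozzle and chilled collection of live, single, GFP-positive cells into a little PBS, using the same gate throughout. Allow 20 to 30 minutes per sample, stagger the harvests, and alternate vector and lncRNA.
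- Immediately pellet each sample cold, remove the liquid, and snap-freeze or add cold 80% methanol, as the facility prefers. Store at −80°C and hand over on dry ice with the cell counts and a sheath fluid blank.

Sorting itself shifts metabolites, especially redox and energy intermediates, so keep handling times short and equal. Agree on buffers with the metabolomics staff beforehand, and aim for 400,000 sorted events because pelleting loses cells. If replicates span several days, include both groups each day.

If the pilot gives over about 70% positives, consider extracting directly on the dish, which preserves metabolites better. Below about 10%, stable pools are more practical.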